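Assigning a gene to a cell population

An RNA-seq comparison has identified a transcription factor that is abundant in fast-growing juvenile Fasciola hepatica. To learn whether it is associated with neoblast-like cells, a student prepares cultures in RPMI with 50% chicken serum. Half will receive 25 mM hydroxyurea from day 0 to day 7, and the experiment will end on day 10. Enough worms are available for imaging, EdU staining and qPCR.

Expect a neoblast transcript to remain reduced on day 10, and require a rebound only under conditions shown to restore proliferation. This treatment cannot be regarded as a reversible pause. The worms start growing again after washout, but EdU-positive nuclei remain scarce, so the familiar test of fall and recovery can reject the very genes being sought.

Renew the drug every day and harvest both groups on days 7 and 10. Use identical EdU schedules. Continuous labelling also marks descendants, so give separate worms a final 24-hour pulse to reveal current division. Measure nanos and argonaute with the transcription factor, and divide all values by those of untreated worms of the same age. Advance the gene if it declines with these markers and stays down while they and EdU stay down. Then confirm its location in situ.

Support for this expectation is limited to one regimen and a short washout, and permanent cell loss is unproven. Should the pulse show that proliferation has recovered, expect the transcript to recover as well.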